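Dear student,

A detector built around one version of its target can report other versions as missing. In a cattle mycoplasma, primers designed from the reference strain skip a divergent second version of the gene parC. The mutation associated with poor antibiotic response often lies only there, so a clean sequence gives false reassurance.

Likewise, an antibody to a receptor's HA tag can produce a handsome band from the immature protein while missing the more abundant mature form. Why is unknown, but the remedy is to use an antibody that sees both and add the bands. In each case, a good signal conceals an incomplete count.

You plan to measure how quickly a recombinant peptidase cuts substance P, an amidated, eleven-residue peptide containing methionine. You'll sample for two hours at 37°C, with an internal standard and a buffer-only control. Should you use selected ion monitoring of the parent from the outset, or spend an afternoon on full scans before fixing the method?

Take the afternoon, because the parent ion is as narrow as those primers or that antibody. Your overlooked version would be peptide with oxidized methionine, and omitting it would make cleavage seem too fast. With Elabela and neprilysin, oxidized forms can approach half the total in two hours. For your pair that is only a suspicion, which the scans should settle.

Examine the first and last samples for gains of 16 and 32 Da, which shift a doubly charged ion by 8 and 16. If these are negligible, the parent will do. Otherwise, remember that oxidized full-length peptide is uncleaved. Don't correct from the buffer control, since oxidation may depend on the enzyme preparation. Record each form in every aliquot and sum the areas, as with the receptor bands, before dividing by your standard.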